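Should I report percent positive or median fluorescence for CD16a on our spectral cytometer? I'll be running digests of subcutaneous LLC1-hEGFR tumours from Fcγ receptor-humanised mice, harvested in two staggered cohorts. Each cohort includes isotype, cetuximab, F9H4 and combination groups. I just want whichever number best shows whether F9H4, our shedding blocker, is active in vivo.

Use percent positive, but get it from blood NK cells as well. Neither statistic will help with tumour samples alone. On any cytometer, you'll be looking at a combination that lowers CD16a on tumour NK cells and macrophages despite inhibiting growth. It is in blood that F9H4 prevents cetuximab-induced loss. Within each cohort, check that cetuximab alone drops the blood percentage below isotype, then see whether adding F9H4 prevents that. Rescue supports systemic activity, though it isn't proof of blocked cleavage. Bleed both cohorts at harvest, and don't write off F9H4 from the digests.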